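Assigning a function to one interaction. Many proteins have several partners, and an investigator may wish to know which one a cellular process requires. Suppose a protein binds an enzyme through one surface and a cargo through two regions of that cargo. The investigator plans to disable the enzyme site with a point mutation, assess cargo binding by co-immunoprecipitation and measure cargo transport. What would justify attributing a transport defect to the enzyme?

The mutant must be shown to keep each cargo contact. Take the exact constructs used for transport, expressed comparably, and compare wild type with mutant against full-length cargo and cargo lacking one binding region at a time. Match the inputs and confirm that wild type recovers every version. A mutant that loses one has an additional defect, direct or indirect. In that case, disable each contact in a matched background, beside an unaltered control, to see which transport needs.

Why can full-length cargo miss such a defect? Precipitation requires only enough binding to survive the washes, and one contact may provide it. This is the probable, though unproven, explanation for the behavior of the overexpressed Alix fragment Bro1-V carrying I212D. It loses p6-deleted Gag on blots assessed only visually, while its continued binding to whole Gag rests on anecdote. How often other pairs behave this way is unknown.

Favor the enzyme explanation when the mutant matches wild type on every cargo. When it loses a truncated cargo, regard the transport phenotype as confounded.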